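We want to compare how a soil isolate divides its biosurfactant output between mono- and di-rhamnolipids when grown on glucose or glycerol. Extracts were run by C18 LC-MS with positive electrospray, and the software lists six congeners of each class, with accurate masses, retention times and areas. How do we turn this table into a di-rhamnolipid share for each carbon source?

Start from how a row arises. The column separates molecules, and only then does the source ionize them, sometimes removing rhamnose and apparently sometimes adding it. Any ion made there inherits its precursor's elution profile, whereas genuine di-rhamnolipids normally elute before their mono partners.

Therefore, overlay same-chain pairs 146.0579 Da apart before summing. A weak heavier signal matching the lighter one's apex and shape is a suspected artifact. Provisionally exclude it, keep the mono-rhamnolipid, and calculate di/(mono + di) as a signal share. Evidence for addition is limited, so check whether pure mono-rhamnolipid gives that ion too.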